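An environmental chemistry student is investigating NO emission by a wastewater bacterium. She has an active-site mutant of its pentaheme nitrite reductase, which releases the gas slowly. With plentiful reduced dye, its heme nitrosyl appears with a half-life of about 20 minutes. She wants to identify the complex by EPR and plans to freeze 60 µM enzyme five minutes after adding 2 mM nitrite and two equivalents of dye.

Most people would mix and freeze promptly, just as she intends.

**1. Why will her signal be small?**

Formation follows 1 − 2^(−t/t½), so five minutes allows only about a sixth of it. The likely bottleneck is proximal ligand detachment, which carries an otherwise unfavorable reduction onward. Waiting alone is insufficient, because NO keeps leaving while turnover consumes her few reducing equivalents.

**2. What should she do instead?**

She should flood the reduced enzyme with NO so that rebinding outcompetes escape. Following a 30-minute anaerobic incubation at pH 7, she adds about 30 equivalents of the donor DEANO, kept as a 20 mM stock at pH 11 or higher. She closes the vessel and freezes it about an hour later. The donor may improve the signal two- to threefold.

**3. What must she check before interpreting it?**

These conditions may not transfer between proteins, so she should locate the heme absorbance plateau at 10 µM and count spins before and after donor addition. A sharp g = 2.01 triplet supports five-coordination, but cannot establish that the complex is a catalytic intermediate.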